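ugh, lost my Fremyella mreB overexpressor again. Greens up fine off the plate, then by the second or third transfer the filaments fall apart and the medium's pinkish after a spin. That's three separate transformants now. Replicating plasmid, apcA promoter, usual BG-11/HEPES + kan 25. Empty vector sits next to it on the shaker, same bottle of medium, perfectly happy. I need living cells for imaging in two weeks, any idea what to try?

Most likely the MreB is toxic, and kan 25 may worsen that by favoring more plasmid copies. The apcA promoter is strong, excess MreB disrupts wall growth, and the pink is phycoerythrin from lysed cells. A fourth transformant will probably do the same.

Restart from the plate or earliest frozen stock at kan 1.5, 3 and 6 µg/mL, since even 10 may be too much. Early greening misleads, so keep a dose whose supernatant stays colorless over several transfers. Selection may be weak, so run plasmid-free cells alongside and confirm plasmid and overexpression.

For your deadline, image the first liquid culture. Stagger small cultures every three days, with empty vector at matching doses, and slow growth with dim light, around 10 µmol photons. Check daily and image before filaments fragment. As a fallback, mount cells straight from a fresh patch onto BG-11 agarose pads.

Longer term, use the native promoter (check that it actually raises MreB) or a theophylline riboswitch. Sequence any line that suddenly thrives, since it may have broken the insert.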